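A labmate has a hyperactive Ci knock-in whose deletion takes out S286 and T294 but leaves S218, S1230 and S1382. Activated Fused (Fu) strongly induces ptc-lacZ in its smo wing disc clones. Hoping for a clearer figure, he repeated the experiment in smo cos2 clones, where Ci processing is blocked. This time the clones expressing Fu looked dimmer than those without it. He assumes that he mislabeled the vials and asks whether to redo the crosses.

The labels may well be right. Without Cos2, Fu strongly stimulates intact Ci but often inhibits variants missing a site cluster, even hyperactive ones that respond well with Cos2. He predicted from the retained sites and overlooked the lost ones. He should keep the discs, subtract normalized activity without Fu from activity with Fu, and test two-sided, expecting a fall or no change. Dose-matched wild-type Ci should rise in the same background. Evidence for this reversal is limited, and attributing it to S286/T294 would require point mutants.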